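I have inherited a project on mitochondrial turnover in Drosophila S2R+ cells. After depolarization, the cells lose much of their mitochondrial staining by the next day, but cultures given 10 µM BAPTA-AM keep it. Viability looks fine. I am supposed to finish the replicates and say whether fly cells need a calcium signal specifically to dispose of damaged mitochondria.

More replicates won't settle this. At 10 µM, BAPTA-AM can stall autophagy generally, leaving mitochondria behind in perfectly viable cells. I'll first test vehicle, 2.5, 5 and 10 µM, with and without depolarization, giving paired wells bafilomycin A1 or solvent. Flux is loading-normalized LC3-II with bafilomycin minus LC3-II without it. I'll interpret clearance only where flux stays near vehicle. The 5 µM starting point comes from human Parkin-expressing RPE1 cells and may not transfer to flies. If mitochondria persist only when flux falls, I can't claim a specific requirement.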